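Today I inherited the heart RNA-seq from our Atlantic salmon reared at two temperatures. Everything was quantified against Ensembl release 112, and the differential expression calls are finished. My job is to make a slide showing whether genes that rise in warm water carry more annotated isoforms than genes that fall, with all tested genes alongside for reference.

Before choosing axes, I need a frequency table from the untouched GTF. I expect it to halt at ten, which in this release may well be the annotation pipeline's doing. Each ten would then be just a lower bound, and plain averages would shortchange whichever group hides the most isoforms. I'll mark that bin as possibly higher and show how much of each group lands there. Those genes stay in the expression results but come out of all three means, reference included. My slide must say that the means cover counts of one to nine.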